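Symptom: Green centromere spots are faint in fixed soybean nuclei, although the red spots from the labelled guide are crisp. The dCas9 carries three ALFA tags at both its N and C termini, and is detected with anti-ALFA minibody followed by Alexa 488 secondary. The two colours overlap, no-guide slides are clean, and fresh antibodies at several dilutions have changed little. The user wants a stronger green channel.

The telling detail is that the protein has only six tags in all. Crisp red spots show that it binds, but it offers the antibodies too few sites. Remake it with six per terminus and expect roughly twice the green, because two-layer staining grows nearly proportionally over three to twelve tags. Inserting short linkers will not measurably help, and overshooting to twelve per terminus dims the labelling while raising background. This guidance has been checked on few targets, so compare both proteins at the same concentration and exposure before switching.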